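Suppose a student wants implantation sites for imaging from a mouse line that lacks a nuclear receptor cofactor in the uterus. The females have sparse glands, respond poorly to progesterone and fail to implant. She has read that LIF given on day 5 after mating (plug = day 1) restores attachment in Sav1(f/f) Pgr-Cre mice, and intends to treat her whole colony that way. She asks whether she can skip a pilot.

**1. Can she rely on day 5 without testing it?**

No. The Sav1 uterus approaches receptivity about a day late, but that shift is not established in other progesterone-resistant lines. It might come from weak progesterone signaling or from some other developmental effect of losing Sav1, so the resemblance is only a reason to test. Other gland-defective mice respond to the usual day 4 injection.

**2. What should the pilot contain?**

She needs mutants given day 4 LIF, day 5 LIF or vehicle. For GST-tagged mouse LIF made in E. coli, the dose is 50 µg intraperitoneally. On day 6 she injects 100 µL of 1% Chicago Blue in saline intravenously, counts sites and flushes horns that have none.

**3. How does she choose from the outcome?**

Good attachment with vehicle means she can omit LIF. Failing that, she uses day 4 if it works, and day 5 if it outperforms both alternatives. If both days fail with blastocysts present, she should verify the protein's activity and consider induced diapause.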